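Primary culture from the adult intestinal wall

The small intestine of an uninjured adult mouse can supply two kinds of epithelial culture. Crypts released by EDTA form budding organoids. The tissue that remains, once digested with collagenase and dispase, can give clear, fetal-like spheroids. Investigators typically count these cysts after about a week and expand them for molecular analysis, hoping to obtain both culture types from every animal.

The customary approach, mixing the digest into Matrigel, denies cells a surface to attach to and succeeds in only about a third of mice. A gel underlay does not correct this. Instead, seed the cells in liquid EGF/Noggin/R-spondin medium onto Matrigel that has already set. After one hour at 37°C, gently withdraw the liquid, cover the adherent cells with more Matrigel, and feed once it solidifies. Most or all animals should then yield spheroids. The mechanism is unproven and the evidence comes from a single laboratory, but dividing a digest between the formats tests the benefit.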